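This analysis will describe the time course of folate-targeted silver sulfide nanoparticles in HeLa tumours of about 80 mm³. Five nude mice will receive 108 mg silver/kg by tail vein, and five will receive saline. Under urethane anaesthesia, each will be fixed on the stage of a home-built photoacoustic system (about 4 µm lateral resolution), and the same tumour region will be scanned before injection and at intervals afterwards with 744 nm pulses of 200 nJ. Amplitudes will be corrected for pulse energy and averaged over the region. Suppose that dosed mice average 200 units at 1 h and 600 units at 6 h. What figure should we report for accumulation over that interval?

Each reading contains signal from the tumour itself as well as from the probe. Haemoglobin absorbs at 744 nm, although much less than in the green, so some of the 200 units will be background. A steady background cancels when you subtract two readings from the same region, but it does not cancel in a ratio. For illustration, a baseline of 100 units would make the probe signal rise fivefold, from 100 to 500, while the difference would remain 400.

The background could also drift, because hours under urethane can alter perfusion and oxygenation, and deoxyhaemoglobin absorbs more strongly at this wavelength. To explain the rise, though, it would have to grow by twice the entire 1 h signal. That is unlikely, and your saline mice measure the drift under the same anaesthesia and scanning. They would miss a vascular effect caused by the particles themselves, but that would have to be similarly large and should be apparent as marked changes in the vessels at your resolution.

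The two time points also differ in where the probe sits. At this dose, circulating particles probably contribute at 1 h, and regional averaging combines them with particles retained in tissue. Blood levels should fall after an intravenous bolus, however, so this would tend to make the rise understate tissue deposition rather than create it.

I would report a net increase of about 400 photoacoustic units between 1 and 6 h, averaging 80 units per hour, less any change in the saline group over the same interval. Calculate it within each mouse and show the time course with each animal's pre-injection value subtracted. It is reasonable to interpret this as probe accumulation in the imaged region. The threefold figure describes total signal only, and a fold change for the probe would be (600 − baseline)/(200 − baseline).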